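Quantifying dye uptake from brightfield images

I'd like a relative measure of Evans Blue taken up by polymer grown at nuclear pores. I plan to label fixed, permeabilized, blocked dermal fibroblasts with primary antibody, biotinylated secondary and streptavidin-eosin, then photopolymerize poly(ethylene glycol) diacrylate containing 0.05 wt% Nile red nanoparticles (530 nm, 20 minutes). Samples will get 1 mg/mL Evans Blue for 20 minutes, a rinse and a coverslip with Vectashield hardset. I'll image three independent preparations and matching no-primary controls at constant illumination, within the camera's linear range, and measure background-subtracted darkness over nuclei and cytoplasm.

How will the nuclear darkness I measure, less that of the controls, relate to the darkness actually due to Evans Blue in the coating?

Our camera records missing light, whether it was absorbed or scattered. Subtracting the no-primary control removes the cell's own darkness and direct staining of its proteins. That control has essentially no coating, though, so anything else that darkens the polymer stays in our difference.

Could the mountant colour it? Vectashield is nearly colourless in a thin layer, so the film would have to concentrate or generate a strong chromophore. Crosslinked PEG offers no obvious chemistry for that. The mountant should mainly reduce scattering by matching refractive indices. It could extract some Evans Blue, but that would lower the real dye signal along with our reading, so we should image at a consistent, short interval after mounting.

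What about Nile red and eosin? Even if we treated the entire 0.05 wt% as pure Nile red, we would have roughly 1.5 mM, giving an absorbance of only about 0.006 through a micrometre of film. The particles are mostly carrier, so the real value is far lower. The thin layer of eosin likewise absorbs very little. Neither rivals a visibly blue stain.

If the coating took up no Evans Blue, we would therefore expect nearly clear nuclei and a difference close to zero. A polymerized, mounted slide without the dye would confirm that.

Our control-subtracted nuclear darkness should closely match the darkness due to Evans Blue retained in the coating, with only a small excess from other sources. It works as a relative measure, and for strongly stained nuclei we should convert to −log(I/I₀), preferably in the red channel, to keep it nearer proportional to dye amount.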